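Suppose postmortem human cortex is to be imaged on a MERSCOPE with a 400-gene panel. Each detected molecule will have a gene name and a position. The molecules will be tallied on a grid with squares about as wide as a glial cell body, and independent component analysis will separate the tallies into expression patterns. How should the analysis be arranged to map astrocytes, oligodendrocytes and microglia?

Begin with how the matrix is made. At width w, a molecule at (x, y) enters bin (floor(x/w), floor(y/w)). Changing w changes which molecules are counted together, and hence what the decomposition sees.

A glial type is recognized by several markers appearing together. For each component, therefore, calculate z = (loading − mean loading)/standard deviation, and call genes with |z| ≥ 3 contributors. One contributor alone makes a weak identification.

Matching w to a cell does not guarantee several. In mouse brain with a similarly sized panel, on evidence that may extend to only one section, 10 µm bins yield many more one-gene components than 40 µm bins. The wider bins still recover scattered glia, so a bin need not isolate a cell to reveal its type.

Widening does sacrifice detail, so the useful lower limit is the smallest w that preserves signatures and interpretable clusters. Human postmortem tissue may have a different limit, which must be measured.

It follows that you should run the same decomposition and clustering on one cortical section at 10, 20 and 40 µm. Map the glia at the smallest width where each type keeps several coherent markers and the clusters can be named.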